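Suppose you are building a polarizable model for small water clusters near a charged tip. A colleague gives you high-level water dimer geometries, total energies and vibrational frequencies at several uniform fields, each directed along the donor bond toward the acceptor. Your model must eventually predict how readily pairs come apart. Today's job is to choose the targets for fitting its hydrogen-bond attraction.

A quick fit to contact distances could give you pairs that come apart too easily in strong fields. The distance can sit almost still while the well deepens. Fitting the contact's stiffness only pins down curvature.

So build an energy target first. At every field, relax one water molecule with its dipole aligned, using the dimer's level of theory. Take twice that energy and subtract the dimer energy at that same field. This is the binding energy, including deformation and reorientation costs. Make your model reproduce it through the identical subtraction. Why the same field? Because the molecules still feel it after they separate. Use zero-field monomers and you will fit their individual stabilization as extra attraction.

Keep the donor O–H red shift as a cross-check, with the monomer shift beside it. It follows binding qualitatively above about half a volt per ångström. Near that field, it can grow while binding slightly weakens, so sample closely there and follow the energy. And test larger clusters separately, because dimer evidence may not carry over to networks.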